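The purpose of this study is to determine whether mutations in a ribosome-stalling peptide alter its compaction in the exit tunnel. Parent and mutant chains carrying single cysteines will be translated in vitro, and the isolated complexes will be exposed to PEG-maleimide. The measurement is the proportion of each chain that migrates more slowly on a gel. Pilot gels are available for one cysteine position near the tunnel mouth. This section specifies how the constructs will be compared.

The primary outcome will be each construct's protection boundary. Raw labelling can invert the ranking, because cysteines outside the ribosome plateau at construct-dependent levels, sometimes roughly twofold lower in extended chains than in compact ones.

We will scan from 45 to 20 residues from the peptidyl transferase centre in five-residue steps, widening the range until both plateau and floor appear. Each labelled fraction will be divided by its own construct's plateau. The boundary is the interval where that ratio passes 0.5, and a more distant boundary indicates greater compaction. The single-position pilot will be reported only as accessibility.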